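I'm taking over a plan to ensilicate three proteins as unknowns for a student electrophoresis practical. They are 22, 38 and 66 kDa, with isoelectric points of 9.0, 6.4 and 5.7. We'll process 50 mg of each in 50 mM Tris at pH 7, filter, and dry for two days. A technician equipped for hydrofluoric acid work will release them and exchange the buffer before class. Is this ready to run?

The obvious worry is students handling acidified fluoride, but the technician removes it before they arrive. I'm less comfortable with putting three dissimilar molecules through one stock recipe. A default serves whatever it was developed for, and others may fall well outside its range. RNA-making enzymes that prefer mild acid, for instance, look weak in the standard enzyme's alkaline buffer.

Our default fits the protein at 9.0. I could lose the other two through the filter and blame the preparations, because acidic and near-neutral proteins can produce practically no collectable powder in Tris. Poor attraction to negatively charged silica is the probable reason.

So the plan needs a pilot. For those two I'll try 50 mM glycine at pH 7.4, monitoring the pH. It can give nearly total capture, although its record is short. I'll run it beside Tris in 1 mL reactions at 1 mg/mL, with prehydrolysed tetraethyl orthosilicate at 1:50 and protein-free blanks. After an hour I'll spin, wash and assay the liquids, then commit the remaining protein to whichever buffer captures more.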